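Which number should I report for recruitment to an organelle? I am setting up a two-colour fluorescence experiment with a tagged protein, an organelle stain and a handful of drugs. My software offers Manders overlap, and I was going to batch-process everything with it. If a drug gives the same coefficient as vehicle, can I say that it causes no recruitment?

Not from that coefficient alone. Manders counts signal on shared pixels, so a protein can pile up next door without changing it. Tagged RalA forms puncta alongside mitochondria in human cells exposed to CCCP, and in hands-on experience overlap fails to register them. With other proteins or organelles, regard this as something to look for.

Hold the batch run until you have viewed the images and drawn two-channel line profiles for every drug. The answer for one drug does not carry over to the next.

For offset peaks, use a sliding-window proximity index:

1. Median-filter, top-hat-filter and threshold both channels.
2. Average the resulting binary masks.
3. Score each window as its mean nonzero pixel value × min(A/B, B/A), where A and B are the two channels' mask signals there. Try 64 × 64 pixels first.
4. Take the mean of the nonzero scores in each image.

Using random fields from independent experiments, run Manders on drugs with coincident peaks and this index on drugs with offset peaks, each against vehicle scored the same way.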